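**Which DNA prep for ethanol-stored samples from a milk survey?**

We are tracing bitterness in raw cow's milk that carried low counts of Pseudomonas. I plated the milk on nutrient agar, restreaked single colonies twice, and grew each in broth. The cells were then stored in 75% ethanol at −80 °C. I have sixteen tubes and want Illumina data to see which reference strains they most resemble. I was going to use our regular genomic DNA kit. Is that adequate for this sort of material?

Yes, your regular kit is the right choice.

Milk causes trouble when you sequence it directly. The cow's cells usually supply upwards of 95% of the reads, and a rare bacterium may never appear. For that job you would try a host depletion kit such as HostZERO first, even on milk kept in ethanol, and verify recovery of your organism in a pilot.

Your tubes hold cultures from twice-restreaked colonies. The cow's cells were left behind during plating, and the low original count no longer matters. A depletion step could only cost you DNA.

Here is what I would do:

1. Thaw and mix each tube, then take an amount of cells within your kit's stated capacity.
2. Spin at 16,000 × g and pipette off all the ethanol, since carryover can interfere with lysis enzymes.
3. Resuspend in the kit's buffer and follow its instructions for Gram-negative bacteria. Process an empty tube alongside as a blank.
4. Measure the DNA by fluorometry and make libraries with the normal input amount.
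5. Sequence to around 50-fold coverage. The number of read pairs is genome size multiplied by coverage, divided by bases per pair. For a 6.5 Mb genome and paired 150-base reads, that is about 1.1 million pairs.
6. Trim the reads and run Kraken2 to check the genus and look for mixed cultures. Follow up surprising assignments with BLAST.
7. Map each isolate against your candidate references and rank them by SNPs per covered base. The lowest is your nearest match, provided most of the genome is covered.

You may have heard that extraction reagents contain Pseudomonadaceae DNA. That can mislead people whose samples yield almost nothing, but such traces are negligible beside the DNA from a grown culture. Go ahead as planned.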